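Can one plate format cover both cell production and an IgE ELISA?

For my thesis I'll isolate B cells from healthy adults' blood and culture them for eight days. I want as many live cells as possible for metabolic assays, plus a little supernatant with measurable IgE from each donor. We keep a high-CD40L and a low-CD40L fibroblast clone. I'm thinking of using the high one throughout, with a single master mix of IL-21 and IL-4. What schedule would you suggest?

Split each donor's cells into expansion wells and IgE wells, and keep IL-4 out of the master mix. On CD40L feeders with IL-21, human blood B cells lose viability and yield when IL-4 is added, and they lose more on a high-CD40L clone than on a low one. Your plan gives every well the least favourable pairing. A small shared dose won't solve it, because viability already drops at 1 ng/mL.

1. Make RPMI-1640 with glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin.
2. On day −1, put about 4,000 low-CD40L feeders into each well of a 96-well plate. That clone can serve both purposes, since the two give similar viability when IL-4 is absent. Don't seed sparsely, as 1,000 feeders would give your expansion wells only about half the yield.
3. On day 0, dispense 1,000 CD19+ cells per well with IL-21 at 10 ng/mL. The expansion wells need nothing else, and you should expect no IgE from them.
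4. At the same time, add IL-4 to the IgE wells only, beginning in the range of 0.1–1 ng/mL. The low clone softens the cell loss and produces IgE in time for your harvest, though these wells will still give fewer cells than their neighbours.
5. On days 3 and 5, swap half the medium in all wells and replenish IL-21. Do not add IL-4 again, even to the IgE wells.
6. On day 8, save the IgE supernatants and count live and dead B cells in both sets, keeping the figures separate.

Since you need only a little supernatant, give IL-4 to just enough replicate wells for the ELISA, and grow the rest of the plate on IL-21 alone for your metabolic assays.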